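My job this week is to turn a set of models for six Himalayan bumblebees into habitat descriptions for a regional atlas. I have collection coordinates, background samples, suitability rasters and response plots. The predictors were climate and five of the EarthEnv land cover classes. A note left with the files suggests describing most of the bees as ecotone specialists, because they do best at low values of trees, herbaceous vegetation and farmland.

Above all, I need to map each pixel's largest class score and see whether the best bee sites lie where it is low. That means computing C = max(p1, ..., pK) over all the land class scores, including those left out of the models, with open water excluded. EarthEnv combines several classified maps, so a middling score can mean either partial cover or disagreement. Disagreement leaves no class with a high value, which could make an ordinary meadow bee look like an ecotone specialist.

I will put C beside each suitability raster and plot its values at collection sites against those at background points. No standard cutoff exists, so "low" has to mean low relative to the background. Steep, cloudy valleys deserve particular attention, because source maps are often poorer there.

Alongside that, I want one table giving the response direction of every important class for all six bees. Contrasting classes falling together, with none rising, would add to my suspicion. A bee that occurs at high C and responds positively to herbaceous vegetation would worry me much less.

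Wherever suitable sites have low C, the atlas entry will read, "Predicted suitability is greatest in areas of uncertain land cover, which may be mosaics, vegetation outside the mapped categories, or mapping errors." Only field records or independent, sharper imagery can separate those possibilities. A diversity index built from these layers would rise with disagreement as well.

Finally, I will refit with climate only, and again with productivity or canopy structure in place of land cover. I will compare predicted area and map overlap along with AUC, since similar AUCs can hide different maps. Neither AUC nor variable importance proves that a layer describes habitat. The substitutes are unproven too, and satellite productivity may partly repeat climate. Without ground checks, I cannot say how large any bias is, and some of these bees may truly use ecotones.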